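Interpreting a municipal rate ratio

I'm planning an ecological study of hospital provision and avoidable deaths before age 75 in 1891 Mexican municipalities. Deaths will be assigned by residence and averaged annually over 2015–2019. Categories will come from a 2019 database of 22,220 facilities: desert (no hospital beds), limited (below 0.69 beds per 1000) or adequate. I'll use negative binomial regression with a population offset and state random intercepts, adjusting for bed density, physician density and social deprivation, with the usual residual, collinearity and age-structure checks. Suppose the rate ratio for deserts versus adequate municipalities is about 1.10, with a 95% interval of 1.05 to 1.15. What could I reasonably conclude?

Let's start with what we're counting. Deaths are assigned by residence, so someone from a desert who dies in a city hospital still counts at home. With the population offset, we are comparing residents' death rates, allowing for state differences and the covariates.

Next we have the timing, since facilities come from 2019 and deaths from five years. A municipality that gained its first hospital in 2018 would carry its earlier desert years into another category. But hospitals open and close slowly, and probably only a small share of 1891 municipalities switched. If, for illustration, 5% of each group were swapped, a true 1.11 would shrink to roughly 1.10. Manufacturing the association would take substantial switching tied to mortality, which seems unlikely.

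We also have bed density both defining the categories and entering as a covariate. The category coefficient is therefore the excess beyond the fitted density trend. If each extra bed per 1000 went with 2% lower mortality, and adequate municipalities averaged 1.5, the full contrast would be roughly 1.13. Erasing it would require mortality to rise about 6 to 7% per extra bed per 1000, which is unlikely with deaths assigned by residence. We can report that combined contrast from the same model.

So, provided the planned checks are satisfactory, we can conclude that municipalities without beds have about 10% higher adjusted avoidable mortality than adequately supplied ones, beyond the density trend, with 5 to 15% compatible with the data. That is a modest municipal association. It does not establish an individual resident's risk, or that building a hospital would remove the excess.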